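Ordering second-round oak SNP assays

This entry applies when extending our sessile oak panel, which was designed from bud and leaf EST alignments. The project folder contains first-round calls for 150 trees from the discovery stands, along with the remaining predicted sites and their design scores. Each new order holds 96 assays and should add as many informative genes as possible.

1. Separate failed assays from monomorphic ones, because they predict different returns.
2. Choose untested and failed contigs first, avoiding failed oligo positions. Failure is usually local, so both should roughly match first-round yield.
3. Take monomorphic contigs last, whatever their scores. Their other sites may rest on the same misleading reads, so allow about 1.5 times as many assays per marker.
4. Record yield per group as assay success multiplied by the polymorphic fraction of successes, with binomial intervals on both rates. This ranking has limited support and needs checking in oak.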